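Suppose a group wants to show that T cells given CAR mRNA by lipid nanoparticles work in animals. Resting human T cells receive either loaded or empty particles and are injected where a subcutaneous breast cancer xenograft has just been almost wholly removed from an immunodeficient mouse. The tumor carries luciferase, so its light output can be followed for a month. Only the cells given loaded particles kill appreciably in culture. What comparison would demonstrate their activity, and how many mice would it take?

The telling detail is that both arms place many unexpanded human T cells directly onto very few tumor cells. Such cells can clear roughly 80–100% of remnants without a CAR, perhaps through alloreactivity or their high local ratio.

Light output L roughly tracks living tumor, so a simple model is

d(log L)/dt = g − c(t) − b(t),

where g is growth, c is CAR killing, and b is background killing. Because mRNA is transient, c matters mainly during days 2–8. The term b becomes substantial around day 8.

By one month, b alone can eliminate the tumor, so remission says little about c. For remission probabilities p₁ and p₂, binomial variance gives n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per arm at 80% power and two-sided 5% significance. With controls planned at 85–90%, even 95% versus 85% demands about 140.

Now integrate only through day 8. Subtracting each mouse's postoperative log signal removes its starting burden, and subtracting the same-donor mock mean removes growth. Since b is still small, what remains is accumulated CAR killing. Early change in log signal should therefore be primary, with imaging after surgery and about every two days, and remission should be secondary. If that change has standard deviation σ, the difference between arm means has variance 2σ²/n. Detecting Δ then takes about 16(σ/Δ)² + 1 mice per arm, including a small-sample correction.

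The remaining steps protect these assumptions. Use a postoperative imaging cutoff near 90% removal, because larger remnants can outgrow any treatment. Consider five days of expansion to reduce b and graft-versus-host disease. Include saline and irrelevant-CAR arms, and attribute c to targeting only if the product separates early from both T cell controls.

Finally, pilot each donor for σ, expression duration and mock regression onset, then fix the window. The rates are tentative glioblastoma values, and the timing presumes two doses of expanded cells. Neither should be carried over to bulky or intracranial tumors, systemic delivery, or immunocompetent hosts.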